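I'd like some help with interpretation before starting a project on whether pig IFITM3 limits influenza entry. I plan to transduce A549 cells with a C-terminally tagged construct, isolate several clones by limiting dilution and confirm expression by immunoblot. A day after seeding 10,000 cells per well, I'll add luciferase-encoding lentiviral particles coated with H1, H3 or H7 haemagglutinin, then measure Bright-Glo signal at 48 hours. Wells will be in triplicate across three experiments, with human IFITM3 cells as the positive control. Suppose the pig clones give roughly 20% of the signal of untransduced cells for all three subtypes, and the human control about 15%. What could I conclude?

My first question is whether cloning alone could produce this difference, since the comparator is an untransduced population. A549 clones do vary in growth and transducibility, and one odd clone could mislead me. But several independent clones would all have to be about fivefold less permissive by chance, which is unlikely. Ordinary lentiviral transduction also leaves no lasting block to a second vector. An empty-vector line and a viability reading would tidy this up, though I wouldn't expect them to erase the effect.

Next I consider that luciferase reports reverse transcription, integration and expression as well as entry. All three particles share a core, so a later block would lower them equally. However, it would need to remove most of the signal, and IFITM3 in target cells acts mainly on membrane fusion in endosomes, exactly the route haemagglutinin uses. The similar result with human IFITM3 fits that explanation. The same core bearing an insensitive envelope, such as amphotropic murine leukaemia virus Env, would confirm the step directly.

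I would conclude that tagged pig IFITM3, expressed in A549 cells, reduces H1-, H3- and H7-mediated pseudotype infection by about 80%, most likely by restricting entry, and is broadly comparable to human IFITM3. I wouldn't rank the two proteins on 20% versus 15%, because modest expression differences could explain that gap. The result would be a sound basis for the project, with the contribution of endogenous IFITM3 in pig cells left for a knockdown experiment.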